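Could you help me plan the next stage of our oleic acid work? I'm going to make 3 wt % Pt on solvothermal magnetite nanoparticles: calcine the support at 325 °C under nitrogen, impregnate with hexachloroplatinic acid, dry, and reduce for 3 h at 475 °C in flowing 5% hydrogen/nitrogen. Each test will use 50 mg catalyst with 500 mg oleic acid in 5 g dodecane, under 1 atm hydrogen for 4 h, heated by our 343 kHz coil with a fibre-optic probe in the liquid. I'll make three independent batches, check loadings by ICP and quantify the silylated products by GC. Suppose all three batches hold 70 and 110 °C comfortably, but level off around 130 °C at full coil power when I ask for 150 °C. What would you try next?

I'd insulate the reactor first, and then increase the amount of magnetic material if it still falls short. Use a nonconducting wrap such as glass wool, or an unsilvered vacuum jacket, keep the vessel away from the cooled coil, and centre the catalyst where the field is strongest.

A reproducible plateau at full power means that heat input has come into balance with heat loss. With the room near 20 °C, you are sustaining a rise of 110 degrees and need 130. That calls for roughly 20% more power or 15% less loss, perhaps somewhat more as evaporation increases and the particles heat less efficiently. Insulation could well cover that in such a small vessel. Keep any hydrogen flow modest too, since it carries off dodecane vapour and heat.

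The preparation could affect how much power you get. Hydrogen at 475 °C, helped by Pt, can reduce some magnetite to iron or an Fe–Pt alloy and sinter the particles, so I wouldn't describe the finished support as pure magnetite without diffraction data. But it would only redirect this next step if the material had lost most of its heating ability or was nearing a Curie limit. All three batches already reach 130 °C, and the Curie temperatures of magnetite and iron, about 580 and 770 °C, are far above that. A shortfall this small can be made up with either phase present, without redesigning the synthesis.

If insulation isn't enough, try about 65–75 mg of catalyst in the same liquid volume. That also raises the Pt-to-substrate ratio, so use the same charge throughout the temperature series, or keep 50 mg of catalyst and add Pt-free support to every run. Aim to hold 150 °C with some coil power in reserve, then run the 70, 110 and 150 °C comparison in that configuration.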